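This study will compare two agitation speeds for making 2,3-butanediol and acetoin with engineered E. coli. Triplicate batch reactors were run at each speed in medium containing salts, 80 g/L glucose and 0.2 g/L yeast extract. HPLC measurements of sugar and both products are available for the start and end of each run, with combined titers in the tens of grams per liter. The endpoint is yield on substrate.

Yield will be calculated conventionally, as the combined gain in both products divided by glucose consumed. We will report each reactor's value and the difference between speeds with its confidence interval.

Yeast extract undermines this calculation when it is plentiful relative to product, as in acetate cultures given 5–10 g/L. Those cultures are better moved to defined medium with aspartate and vitamins. Here, the entire mass of extract amounts to roughly one percent of the product, so it cannot contribute materially. We will therefore retain the medium and apply no background correction.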